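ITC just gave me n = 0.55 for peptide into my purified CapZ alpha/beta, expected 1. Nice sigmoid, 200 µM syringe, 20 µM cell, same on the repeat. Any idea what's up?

Most likely a concentration is off, with only about 11 µM of your CapZ able to bind. Recheck A280 using the extinction coefficient for the whole heterodimer, since using one subunit's would explain nearly all of this. If that's right, check for aggregate and unequal subunits by gel filtration and SDS-PAGE, then titrate fresh peak material.

Next, quantify the peptide by A280 or amino acid analysis. It would need to be about 360 µM to explain this, and weighed peptides usually come out low, which raises n.

If both hold up, one peptide may bridge two CapZ molecules, which SEC-MALS at half an equivalent of peptide should reveal. If only the active CapZ concentration is wrong, your Kd and ΔH still stand, provided n floated in the fit.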